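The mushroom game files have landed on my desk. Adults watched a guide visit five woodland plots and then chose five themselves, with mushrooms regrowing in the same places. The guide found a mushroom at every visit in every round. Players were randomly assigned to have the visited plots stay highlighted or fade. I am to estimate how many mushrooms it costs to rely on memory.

Can I trust the group means? They mislead when hiding a demonstration prompts some people to repeat all of it, failures included, so that faithful copying gets counted as forgetting. That requires failures to repeat, and this guide never visited an empty plot. Anyone copying exactly earns the maximum, so copying cannot produce a shortfall here.

I'll run the ordinary comparison. I'll average mushrooms per round for each player, subtract the faded group's mean from the highlighted group's, and report that as the memory cost with a confidence interval.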